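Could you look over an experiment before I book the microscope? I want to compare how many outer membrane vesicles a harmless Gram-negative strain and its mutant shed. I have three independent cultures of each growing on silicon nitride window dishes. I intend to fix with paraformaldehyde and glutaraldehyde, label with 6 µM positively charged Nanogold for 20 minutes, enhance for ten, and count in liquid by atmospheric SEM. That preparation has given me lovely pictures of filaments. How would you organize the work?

Allow two days, because you should add a membrane counterstain. Your preparation can show filaments clearly yet leave vesicles too faint to count, making different strains look alike. Surface labeling probably deposits too little metal on them.

After enhancement and a water wash, move to the fume hood and rinse with 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4. Follow each treatment below with distilled water washes.

Begin with 20 minutes in that buffer containing 2% osmium tetroxide and 1.5% potassium ferricyanide. Continue with 20 minutes in filtered 1% thiocarbohydrazide and 30 minutes in 2% aqueous osmium tetroxide. Leave the dishes overnight at 4 °C in 2% aqueous uranyl acetate. Next morning, give them 2 minutes in 0.4% lead citrate, then image at 30 kV under roughly 10 mg/mL glucose.

Support for this comes from one species, so verify it on a known overproducer with and without counterstain. Include a medium-only dish for precipitates, and check budding by negative-stain TEM. Give counts per cell and per 100 µm², and measure supernatant separately if you want total release.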